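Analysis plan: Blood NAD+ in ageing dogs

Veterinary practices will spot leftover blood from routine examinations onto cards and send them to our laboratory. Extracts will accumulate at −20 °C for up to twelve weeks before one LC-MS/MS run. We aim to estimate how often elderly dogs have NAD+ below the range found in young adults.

Practices will use guanidinium-coated cards and ship them chilled. On receipt, we will elute in water containing labelled standard and add acetonitrile to 67% before freezing. Cold alone is insufficient: although cards lose NAD+, frozen aqueous eluates can roughly double their content, disguising depleted animals as normal. Any extract from an untreated card frozen without solvent will be replaced by a new sample.

This precaution comes from limited human evidence. We will therefore assay several dogs' extracts immediately and after twelve weeks, accepting stored-to-initial ratios of 0.85–1.15.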